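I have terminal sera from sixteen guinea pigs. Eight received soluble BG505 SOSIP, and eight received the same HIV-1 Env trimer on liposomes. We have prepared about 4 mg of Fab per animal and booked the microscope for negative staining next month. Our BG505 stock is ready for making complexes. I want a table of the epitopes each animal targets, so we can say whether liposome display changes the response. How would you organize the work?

Budget for two complexes per guinea pig, one with BG505 and one with a related trimer they never received. BG505 alone can leave antibodies unseen, especially at conserved gp41 sites, so a response shared by both arms could look exclusive to one.

Screen stable, native-like clade A trimers for serum binding by ELISA, favoring those that conserve your sites of interest. Roughly 85% amino acid similarity is a starting point, though little evidence guides that choice.

For each separate complex, use 15 µg trimer and 0.5–1 mg Fab overnight, followed by size exclusion. Keep conditions and particle numbers comparable throughout.

Give your table columns for BG505, the second trimer, and their union, noting any disassembly. The union is the animal's minimum repertoire. BG505 remains necessary because the other probe may lose apex and other gp120 responses.

Compare the arms in all three columns. A difference that vanishes with the second probe may reflect only dominance or detectability. Verify any negative central to your conclusion with a competition assay.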